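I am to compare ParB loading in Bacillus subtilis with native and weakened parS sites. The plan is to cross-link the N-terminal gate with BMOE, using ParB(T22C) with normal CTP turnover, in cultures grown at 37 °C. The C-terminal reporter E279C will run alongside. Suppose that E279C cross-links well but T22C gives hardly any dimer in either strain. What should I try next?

The obvious worry is that BMOE is stale or isn't getting in, but a good E279C band would dispose of that.

What bothers me more is that I'd be using one stage of a cycle to count everything that has gone through it. If molecules leave that stage quickly, it stays nearly empty. Autophagy has this problem: it consumes its own marker, LC3-II, so stimulating already active cells can make the marker fall.

My marker is the closed gate, and CTP hydrolysis presumably clears it. Faint bands would then understate chromosome association, and I might wrongly decide that neither strain loads ParB, or that weakening the sites makes no difference.

A faint band is actually normal for this protein in cells, even with all its sites. It forms bright foci, apparently with many gates open. My instinct would be to block clearance, as the autophagy people do, by introducing E78Q. But that mutant closes largely without parS and accumulates closed clamps off DNA. I'd gain a band and still have no loading assay.

So I'll keep hydrolysis intact and move to ChIP-qPCR with anti-ParB serum. I need recovery over input at each parS, its flanks and a remote locus, plus a strain lacking parS for the baseline. Then I'll check the ranking by imaging the fraction of fluorescent ParB in foci.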